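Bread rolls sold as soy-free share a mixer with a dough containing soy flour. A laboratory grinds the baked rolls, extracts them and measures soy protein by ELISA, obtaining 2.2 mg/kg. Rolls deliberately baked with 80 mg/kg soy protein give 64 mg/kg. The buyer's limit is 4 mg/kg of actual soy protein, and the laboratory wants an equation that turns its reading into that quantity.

The usual calculation is 2.2/0.80 = 2.75 mg/kg, and its flaw is the untested assumption that recovery is the same at 80 mg/kg as near 4.

A protein contributes signal only if it is extracted after baking and still recognised by the antibodies. Call that fraction R(c), where c is true content. The mean reading is then

y = c × R(c).

Correcting with a concentrated reference, of content h, gives

y/R(h) = c × R(c)/R(h).

The estimate is therefore right only when the two recoveries match. If trace recovery is half as large, the answer is half the truth. Replication cannot help, because it reduces scatter while leaving this ratio untouched. A fall of that size can occur with egg in cookies. Its cause is unsettled, and whether soy behaves similarly must be checked.

Setting c equal to the limit shows that these rolls fail if recovery is below 2.2/4 = 55%. They should therefore wait while the relation between y and c is measured locally.

First, mix a diluted soy flour premix into doughs to give about 2, 4, 8 and 20 mg/kg, and bake them normally with a blank. Second, calculate each c as soy protein added divided by baked mass, since water is lost. Third, extract all levels several times with the samples and calculate y/c for the soy-containing rolls. Where this is flat, one factor suffices.

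Elsewhere, treat the curve as straight between the two references, (c1, y1) and (c2, y2), whose readings enclose the sample's. Equal slopes require (c − c1)/(y − y1) = (c2 − c1)/(y2 − y1), so

c = c1 + (y − y1)(c2 − c1)/(y2 − y1).

This does not support extrapolation beneath the lowest reference. Last, test the curve against independently prepared 4 mg/kg rolls, and accept only samples reading below them by more than the measurement uncertainty.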